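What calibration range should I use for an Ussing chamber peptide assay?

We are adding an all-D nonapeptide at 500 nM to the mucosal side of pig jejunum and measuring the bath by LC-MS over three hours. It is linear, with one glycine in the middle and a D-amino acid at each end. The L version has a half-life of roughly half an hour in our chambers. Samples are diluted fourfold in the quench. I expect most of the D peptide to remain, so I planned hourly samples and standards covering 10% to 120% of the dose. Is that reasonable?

Yes, that is a reasonable plan for this molecule.

Expecting an all-D peptide to survive becomes risky when it ends in an unblocked glycine. Glycine has no D form, so brush-border peptidases can still trim it, even with D-residues nearby. Such a peptide may last only about twice as long as its L version and yield a different main fragment.

Your only glycine is internal, and both ends are D-residues. There is no terminal glycine to remove, so doubling your half-hour figure has no basis here. Go ahead with the ordinary stability assay.

1. Prepare standards in buffer that has been exposed to tissue, covering bath concentrations of 50 to 600 nM. Process them exactly like the samples.

2. Check sensitivity after the quench. With your fourfold dilution, the instrument must quantify 12.5 to 150 nM.

3. Sample immediately after dosing and mixing, and again at one, two and three hours. Quench promptly, add your internal standard, and correct for any buffer you replace.

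4. Run a chamber without tissue alongside to reveal adsorption to the apparatus. Collect serosal samples too if you want to account for transport.

5. Divide each concentration by the time-zero value and report the percentage remaining across replicates. If it barely falls, say that the half-life exceeds three hours under these conditions. A nearly flat line will not support a precise estimate.

Reports on D-peptide stability vary between labs, so let your first run confirm that the last sample lies comfortably within the standards. If you do see a substantial drop, check the tissue-free control and look for fragments before attributing it to enzymes, since uptake and adsorption also remove parent. Nothing you describe calls for a wider range or denser sampling at the outset.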